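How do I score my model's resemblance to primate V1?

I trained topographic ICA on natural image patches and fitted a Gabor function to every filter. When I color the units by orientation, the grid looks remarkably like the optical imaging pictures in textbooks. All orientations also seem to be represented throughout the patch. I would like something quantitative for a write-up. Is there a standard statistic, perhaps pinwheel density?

Best answer: Before counting pinwheels, move each unit to its fitted Gabor center and see whether the colors still cluster, without smoothing. The grid represents cortex only if it is smoothly retinotopic, and topographic ICA manages that only locally. Remote clusters can share an image location, so expect salt and pepper. Your good coverage proves little, because scrambled maps have it too.

For a statistic, discard fits with mean absolute error over 12.5% of filter range. Divide orientations into four equal classes, then repeat with five and six. Bin each class's M centers into B ≈ M equal cells and compute D = Σ p log(pB) over occupied cells, p being the cell's share. Rank it against 10,000 uniform random sets of M points in that region.

Middling values show no detectable domains, while the bottom 5% indicates unusually even spreading. Neither supports primate-like organization. High values need checking against orientations shuffled among fixed centers. Also verify that you can detect simulated domains at your unit count, field size and realistic scatter. Pinwheel density becomes meaningful only if your domains survive.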